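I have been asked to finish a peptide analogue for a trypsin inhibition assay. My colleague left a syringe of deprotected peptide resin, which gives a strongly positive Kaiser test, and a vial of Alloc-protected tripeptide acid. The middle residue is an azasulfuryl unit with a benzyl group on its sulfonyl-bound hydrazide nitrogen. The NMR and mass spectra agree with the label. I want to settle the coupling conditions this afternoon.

The benzyl group occupies the nitrogen that matters. When that position carries hydrogen, as in azasulfurylglycine, activation can split the fragment and leave mostly its N-terminal residue on the resin. That would call for temporary Fmoc protection there. My fragment is already substituted, and such fragments couple directly, so I have nothing to protect.

I will use the acid, DIC and HOBt at 1.25 equivalents each in DMF for 18 hours at room temperature. Tomorrow I will run my usual LC-MS on a cleaved sample and continue the synthesis.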